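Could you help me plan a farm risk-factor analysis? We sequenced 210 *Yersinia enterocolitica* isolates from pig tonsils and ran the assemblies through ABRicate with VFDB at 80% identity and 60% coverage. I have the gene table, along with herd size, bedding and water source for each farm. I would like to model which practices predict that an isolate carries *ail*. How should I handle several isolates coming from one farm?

Validate your *ail* calls on a known *Y. enterocolitica* carrier and confirm them by annotation before fitting anything. Your screen can miss every carrier in this species while still finding other virulence genes and *Y. pseudotuberculosis ail*, so your outcome variable may be wrong.

1. Screen an *ail*-positive biotype 4 genome with unchanged settings. If it gives no hit, treat your zeros as missing data.
2. Look up which species supplied the database's *ail*. A divergent reference is the likely, though untested, cause, and database versions may differ.
3. Annotate all assemblies with Bakta. Align candidates to *Y. enterocolitica ail* to exclude relatives such as OmpX, using cutoffs that separate known carriers from non-carriers.
4. Compare the calls with sequence types, and revisit negatives that have *ystA* or virulence plasmid genes.
5. Fit a logistic regression to the confirmed calls, with a random intercept for farm.

Report the confirmed count, methods, database version, thresholds and control results alongside the model. Describe its outcome as gene carriage, since *ail* alone does not establish pathogenicity.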